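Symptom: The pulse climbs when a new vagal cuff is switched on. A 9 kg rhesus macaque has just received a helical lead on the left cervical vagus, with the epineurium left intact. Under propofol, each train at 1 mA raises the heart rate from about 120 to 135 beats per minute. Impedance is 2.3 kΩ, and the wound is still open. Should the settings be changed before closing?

Check what the cuff encloses first. In macaques, the sympathetic trunk usually runs beside the vagus and sometimes merges with it, so an intact covering can hold both nerves. Impedance cannot reveal this, and more current will not correct it.

Remove the coils and trace the trunk under magnification along about 3 cm of vagus. If you cannot find it, suspect fusion. Dissect a distinct trunk away. Where it is merged, delicately open the shared adventitia or epineurium and part the nerves, sparing the fascicles. Reseat both contacts and then the anchor, with the trunk outside every coil.

Retest during spontaneous breathing with 30-second biphasic trains at 30 Hz and 100 µs per phase, resting at least 30 seconds before and after. Step up from 0.2 mA until breathing reproducibly slows by more than 20%, typically at 0.8–1.2 mA. The pulse should fall only slightly, so do not chase bradycardia.

Evidence linking tachycardia to the trunk is thin, so check by repeating the original current after reseating. Even success leaves open the possibility of sympathetic fibers within the vagus.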